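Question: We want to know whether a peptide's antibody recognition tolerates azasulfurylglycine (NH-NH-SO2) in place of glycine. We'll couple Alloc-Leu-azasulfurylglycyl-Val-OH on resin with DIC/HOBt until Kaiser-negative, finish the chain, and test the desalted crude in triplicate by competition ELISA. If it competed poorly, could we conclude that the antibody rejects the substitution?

Best answer: That inference assumes that an unusual building block survives a reactive step unchanged. Groups regarded as spectators sometimes join in, and the resulting compound inherits the intended one's label. An azide dye used as an inert control, for example, can at high concentration bond to a particularly reactive protein cysteine.

Your supposed spectator is the sulfonyl-bound hydrazide NH. When the acid is activated, the fragment can fall apart, probably via deprotonation there, and add only Alloc-Leu. The Kaiser test still turns negative. You could blame the substitution for weak binding when most chains actually lack two residues.

So no, not from this preparation. Proportions may vary with sequence, so check by LC-MS for a deletion 193 Da below target. To get intact material, mask that nitrogen with Fmoc on the Alloc tripeptide tert-butyl ester (1.2 equivalents of Fmoc-OSu, 1.4 of sodium carbonate). Cleave the ester with TFA, couple, cap, and unmask with 20% piperidine, twice for 30 minutes.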